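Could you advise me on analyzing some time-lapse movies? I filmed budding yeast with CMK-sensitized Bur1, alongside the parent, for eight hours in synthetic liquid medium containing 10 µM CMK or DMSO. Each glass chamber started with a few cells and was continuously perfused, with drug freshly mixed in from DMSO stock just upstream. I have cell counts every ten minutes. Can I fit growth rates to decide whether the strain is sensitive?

Yeast given a single dose of CMK in liquid can start recovering within about one cell cycle, probably because they make new kinase as free drug dwindles. With that design, I would suggest spotting dilute cells on agar with 10 µM CMK, which can hold back growth for days. Flask experiments would need a phosphorylation readout near 15 minutes or another dose every 20–30 minutes.

Your chambers received fresh inhibitor throughout, so the supply never ran down. Go ahead with your fits.

1. Plot the natural logarithm of cell count against time for each chamber, and fit the slope over the linear portion before crowding.
2. Divide each strain's rate in CMK by its own rate in DMSO, since the mutations alone may slow growth.
3. Estimate uncertainty across independent cultures.
4. Call the strain sensitive if its ratio is clearly reduced while the parent's stays near one.

Experience with CMK is mixed across labs, so inspect your residuals to confirm that a single slope describes the treated cells.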